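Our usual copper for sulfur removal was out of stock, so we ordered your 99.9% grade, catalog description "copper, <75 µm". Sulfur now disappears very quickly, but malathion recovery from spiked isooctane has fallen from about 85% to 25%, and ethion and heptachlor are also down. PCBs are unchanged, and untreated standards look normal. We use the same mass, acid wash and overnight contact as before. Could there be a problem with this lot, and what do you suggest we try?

The likeliest explanation is that this powder is much more reactive than your previous copper, rather than that the lot is faulty. If your old material was granular or coarser, the same mass now provides far more surface area. That speeds up sulfur removal, but also the degradation of malathion, ethion and heptachlor, while PCBs are unaffected. The 99.9% figure describes purity and says little about reactivity.

A second possibility is residual acid or water, because fine powder is harder to rinse and dry. Lot contamination is a distant third.

I suggest switching to 10 to 40 mesh granules (about 0.4 to 2 mm), which should bring solvent recoveries back to around your usual level. Activate them with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane. Add about half a teaspoon at a time until fresh copper stays bright, refrigerate overnight, and add more if it darkens. Real extracts may behave differently, so confirm recovery and sulfur removal in a spiked one.

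If you need to use the powder meanwhile:

1. Rinse the activated copper with water until neutral, then with acetone and hexane. Use it freshly prepared, and keep it under solvent so that it stays bright.

2. Treat duplicate portions of spiked isooctane with your usual mass and one tenth of it, sampling at 5, 15 and 60 minutes and overnight. Include a control without copper, and your old copper if any remains. Malathion is your most sensitive indicator.

3. Repeat the best conditions with a spiked, sulfur-rich extract, since sulfur consumes copper and changes the dose needed. Choose the mildest treatment that removes the sulfur, monitored at m/z 64 and 256, and gives acceptable recovery, typically 70 to 130%.

4. For routine samples, add small portions until fresh copper stops blackening, then transfer the extract off immediately. Centrifuge it or use a PTFE filter, because fines carried into the vial will keep reacting.

If recovery improves with less copper or shorter contact, surface area is the likely explanation. If better rinsing alone restores it at the original mass and time, the cause was wash residue.

If neither form both removes sulfur and preserves malathion, use GPC, or measure the organophosphates in an aliquot taken before copper treatment. Samples already treated overnight with powder will need repeating for the affected pesticides.

Should your old copper turn out to have a similar particle size, please send us the lot number and your comparison results so that we can investigate.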